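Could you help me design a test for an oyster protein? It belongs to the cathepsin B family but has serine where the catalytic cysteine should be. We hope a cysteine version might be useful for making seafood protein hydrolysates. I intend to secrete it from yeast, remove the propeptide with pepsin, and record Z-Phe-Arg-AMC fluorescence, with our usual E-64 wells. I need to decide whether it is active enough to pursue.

Make the original serine protein too, and take it through every step beside the mutant, along with a pepsin-only sample. That comparison tells you whether the cysteine creates activity. E-64 wells alone could mislead you, since the repaired Trichobilharzia paralog TrCB1.6 is a real, if unstable, enzyme that E-64 only partly blocks. Your protein's sensitivity has to be measured in its own right.

Choose the pepsin exposure from a time course that includes the first few minutes. Try 70 nM protein, 25 µM substrate and 2 mM DTT for 30 minutes, bracketing pH 6. Then expose 30 nM enzyme to 0.01 to 100 µM E-64 for 15 minutes, aging the solvent control equally.

Should activity remain, retain E-64 and pretreat both proteins with either iodoacetamide exceeding the DTT or a serine, metallo and aspartic inhibitor blend verified to spare cathepsin B. Sensitivity to iodoacetamide alone supports a resistant cysteine protease. Repurify if the blend inhibits, neither treatment does, or the parent cleaves. Otherwise, pursue the mutant if it alone rises above background.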